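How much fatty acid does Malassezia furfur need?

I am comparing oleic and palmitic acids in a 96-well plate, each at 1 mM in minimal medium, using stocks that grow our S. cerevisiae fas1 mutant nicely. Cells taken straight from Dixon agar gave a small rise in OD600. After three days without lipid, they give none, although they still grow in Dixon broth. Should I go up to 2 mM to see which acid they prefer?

One millimolar is enough. Look for Brij-58 in your stocks: your mutant grows with it, but starved M. furfur does not, even when the detergent is greatly diluted. That early rise may just have been Dixon lipid coming along with the cells.

Keep the starvation and remake each acid at 10 mM in 10% Tergitol NP-40, which is distinct from Nonidet P-40. Warm, filter, and add 15 µl per 150 µl culture. Expect similar, efficient growth on both acids and none on Tergitol alone. Few strains have been checked, so run both detergents with and without palmitic acid once.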